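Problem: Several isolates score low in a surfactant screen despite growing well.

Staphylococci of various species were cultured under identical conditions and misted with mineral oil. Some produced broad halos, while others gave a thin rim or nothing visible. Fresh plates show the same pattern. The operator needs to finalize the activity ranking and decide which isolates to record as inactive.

Possible cause: The low scorers may be weak producers, or their phenol-soluble modulins may be staying close to the colony. Halos cannot distinguish these cases, however often they are repeated. Poor solubility is the suspected reason for retention, but direct evidence is lacking.

Remedy: Test colony extracts from the whole panel, which removes the need for surfactant to cross agar.

1. Grow duplicate plates for equal times, and measure halos on one set.
2. Suspend each unsprayed colony in 500 µL of sterile water and vortex for 10 seconds. Equalize optical densities if growth differs.
3. Dispense 20 µL onto flat Parafilm, along with drops of water, 1% SDS and a nonproducer extract.
4. Photograph at one minute and rank by diameter, widest first.

Interpretation: A thin rim with a wide drop suggests activity held at the colony. A broad halo with a beaded drop suggests surfactant lost to the agar or a dilute extract. Repeat either result and keep the two rankings separate. Record an isolate as inactive only if both tests are negative, remembering that water may extract very hydrophobic peptides incompletely.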